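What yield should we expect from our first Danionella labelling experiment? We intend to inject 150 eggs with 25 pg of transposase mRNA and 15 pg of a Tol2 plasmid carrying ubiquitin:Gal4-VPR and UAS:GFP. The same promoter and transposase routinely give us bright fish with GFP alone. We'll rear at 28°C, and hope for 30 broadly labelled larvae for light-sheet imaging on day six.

Most people would ask whether the promoter and Tol2 work in this fish, but your routine labelling answers that.

The new element is a transcriptional activator made continuously in most tissues. Tolerance of a marker doesn't establish tolerance of a regulator, which may perform well at first and kill later. In zebrafish, Gal4-VPR delivered your way kills nearly all embryos within five days, although most live with QF-VPR. Why Gal4's DNA-binding domain should be worse is unexplained, so I can't promise that Danionella matches. I suspect you'll see early green embryos, and then far fewer than 30 usable larvae.

Before reserving the microscope, compare your plasmid with a QF-VPR/QUAS version at 1, 3, 7.5 and 15 pg. Keep transposase in every mix, include a frameshifted driver, and count healthy, broadly green larvae on day six. Their share of the injected eggs is your forecast. If it is near zero for Gal4, change the driver or make it inducible, instead of collecting more eggs.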